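Why would spinal-fluid proteins track a brain scan? I have been reading that older people with less protein can show freer water movement in white matter. Enlarged ventricles, the brain's fluid chambers, possibly dilute the protein while contaminating the scan. The recommended check is to add ventricular volume to the model and watch the coefficient.

What I take from this is that a bystander variable can supply exactly the result that a theory predicts.

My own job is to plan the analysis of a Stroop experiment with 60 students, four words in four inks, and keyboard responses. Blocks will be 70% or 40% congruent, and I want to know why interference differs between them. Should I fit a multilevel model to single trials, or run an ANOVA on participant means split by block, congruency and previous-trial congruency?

Those means would pool trials with unequal pasts. If something in the past alters speed, its uneven distribution becomes an apparent effect of condition. My ventricle is the chance that a word calls for the same response as before. That chance is 0.7 for congruent against 0.1 for incongruent trials in one block, but 0.4 against 0.2 in the other. It pushes the result just where sustained control would.

I'll model single trials. A word reinstates the response from its own latest appearance, even at longer lags, so splitting by the preceding trial isn't enough. Accounting for this can erase the block effect, but published results are mixed and I must check mine. Before filtering, I'll code each trial ±0.5 for whether that earlier response matches, searching within participant and block. Then I'll report the congruency-by-block coefficient and interval with and without that predictor, on identical trials.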